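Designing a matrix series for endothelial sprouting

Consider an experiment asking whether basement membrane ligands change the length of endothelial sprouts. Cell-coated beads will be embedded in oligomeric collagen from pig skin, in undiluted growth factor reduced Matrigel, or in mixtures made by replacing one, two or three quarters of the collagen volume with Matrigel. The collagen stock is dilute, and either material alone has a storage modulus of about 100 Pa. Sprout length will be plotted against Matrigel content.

The stiffness figure describes only the unmixed materials. For reasons not yet settled, mixtures containing two or three quarters Matrigel are softer than the pure collagen, so an apparent ligand effect could be mechanical. One quarter produces no obvious softening, although a modest loss cannot be ruled out.

The investigator should therefore specify an acceptable difference and then measure the storage modulus of all five gels. Those agreeing within it count as matched. Any others must be reformulated and measured afresh, or their sprouting results reported as confounded by stiffness.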